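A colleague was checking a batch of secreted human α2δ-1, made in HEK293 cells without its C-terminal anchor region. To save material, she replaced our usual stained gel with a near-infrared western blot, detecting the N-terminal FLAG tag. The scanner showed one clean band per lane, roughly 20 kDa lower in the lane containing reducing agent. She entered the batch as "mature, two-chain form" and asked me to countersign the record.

I would hold off signing. The scanner is more sensitive than a stain, but the evidence is still only mobility, because an N-terminal tag stays on the large species whether or not δ leaves.

Her reading is tempting, since reduction generally slows a single chain. However, this kind of construct can drop by about 20 kDa while remaining mostly uncleaved. The cause is unknown, and the resemblance to losing δ makes it easy to overestimate processing badly. I would ask for the following work.

1. Predict what a cleaved molecule would shed. Truncated δ accounts for about 11 kDa plus its glycans.
2. Probe reduced and unreduced lanes with a δ-specific antibody, or use a C-terminally tagged version. This is the most important change. If the reduced main band gives C-terminal signal, it contains uncleaved protein.
3. Stop the run early enough to retain small chains, and scan the whole membrane. Free tagged δ runs near 25 kDa. Weak signal there beneath a strong main band suggests minor cleavage.
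4. Weigh this batch with and without reduction. Hold one aliquot in 10 mM DTT overnight at 4 °C and another without DTT, desalt both, and acquire linear-mode MALDI-TOF spectra in sinapinic acid. Uncleaved protein keeps essentially the same mass, whereas cleaved protein loses δ. Compare the aliquots with each other, since glycans make sequence mass a poor reference.
5. Confirm that the blot and spectra agree. If they conflict, reduce again under denaturing conditions, because surviving disulphides can hold cut chains together.

For now, the record should give both apparent sizes and read, "Processing is not established; the batch is probably mostly uncleaved, pending direct tests." Neither test will supply a precise percentage. That provisional expectation also does not extend to native, membrane-anchored α2δ-1, which is normally processed.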